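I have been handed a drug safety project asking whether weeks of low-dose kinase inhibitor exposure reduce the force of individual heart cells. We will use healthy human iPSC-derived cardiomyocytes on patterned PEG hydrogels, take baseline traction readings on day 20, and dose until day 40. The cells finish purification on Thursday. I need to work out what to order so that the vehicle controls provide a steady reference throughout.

Normally I would restore glucose, but that buys a strong baseline at the risk of controls that later weaken and die early, muddying any drug effect. Instead, I will leave every group in purification medium through replating and dosing, with changes every 48 hours. That means ordering glucose-free RPMI 1640, glutamine, B27 with insulin, and sodium DL-lactate for use at 4 mM. Experience elsewhere is mixed, and PEG may behave differently from polyacrylamide. I will first track untreated cells' force and survival to day 40 in both media.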